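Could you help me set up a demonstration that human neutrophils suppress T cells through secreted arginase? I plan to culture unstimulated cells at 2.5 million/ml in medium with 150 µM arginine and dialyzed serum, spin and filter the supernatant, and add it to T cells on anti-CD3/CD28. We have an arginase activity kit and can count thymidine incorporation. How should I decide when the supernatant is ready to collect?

Most people would worry about stray neutrophils contacting the T cells, but your filter removes them.

Think instead about what "ready" means when an enzyme acts by using something up. Its effect builds for as long as it sits with its substrate, whereas anything that the cells release to act directly can work at once. If the two pull in opposite directions, an early sample and a late one can give opposite answers, with plenty of enzyme in both.

Your slow process is arginine depletion, and the kit reports only capacity under optimized conditions. Neutrophils also happen to release a small, unidentified T cell stimulant within minutes. Harvest as soon as the kit reads high, and you could get extra proliferation and wrongly decide that their arginase does nothing.

Choose by conditioning time, because that sets the direction. Supernatants taken by 24 hours boost division, and suppression needs about 48 to 72 hours to take over. Make 72 hours your main harvest, but also collect at 30 minutes, 24 hours and 48 hours, since these timings come from one laboratory. Condition each with and without 1 mM nor-NOHA from the start, include inhibitor-only and arginine-free controls, and measure arginine at harvest. Express counts relative to the same donor's activated cells in plain medium, and take the gap between the two arms as the arginase effect.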